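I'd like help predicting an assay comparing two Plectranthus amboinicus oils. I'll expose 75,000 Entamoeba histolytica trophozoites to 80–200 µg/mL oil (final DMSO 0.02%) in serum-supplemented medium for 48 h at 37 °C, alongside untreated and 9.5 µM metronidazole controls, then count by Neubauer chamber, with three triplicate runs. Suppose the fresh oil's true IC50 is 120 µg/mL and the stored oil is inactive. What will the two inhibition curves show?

Your oil first has to get from the stock into the medium. At 0.02%, DMSO contributes little to solubility, but carvacrol and thymol, the usual main constituents, dissolve in water at roughly 1 mg/mL, comfortably above your top dose. Serum will bind some, and the hydrocarbon terpenes may enter droplets or plastic. An IC50 of 120 µg/mL in this medium already includes that partitioning.

The oil could next escape into the air during 48 hours at 37 °C, weakening the treatment or reaching neighbouring cultures. You would need to lose about 40% of the effective exposure to push the midpoint beyond 200 µg/mL. These phenols evaporate fairly slowly from water, and Entamoeba is normally grown in tightly closed, well-filled vessels to limit oxygen. With individually capped tubes, neither that much loss nor appreciable transfer to the stored-oil cultures is likely.

Finally, the amoebae have to reach the chamber. Healthy trophozoites stick to the wall while injured ones detach, so sampling only the liquid would undercount the controls. The usual chilling and mixing recovers them, and trypan blue separates out intact dead cells. Your inoculum should undergo roughly two to four doublings, enough to make a halving of the final count clear. DMSO at this level should have no measurable effect.

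You should see the fresh oil's inhibition rise with dose and cross 50% near 120 µg/mL. The ends depend on the slope: an illustrative Hill coefficient of two gives roughly 30% at 80 µg/mL and 75% at 200 µg/mL, so you will probably capture the middle of the curve without either plateau. The stored oil should give a flat line scattered around zero, reported as an IC50 above 200 µg/mL. Metronidazole at 9.5 µM, about 1.6 µg/mL, should inhibit growth substantially.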